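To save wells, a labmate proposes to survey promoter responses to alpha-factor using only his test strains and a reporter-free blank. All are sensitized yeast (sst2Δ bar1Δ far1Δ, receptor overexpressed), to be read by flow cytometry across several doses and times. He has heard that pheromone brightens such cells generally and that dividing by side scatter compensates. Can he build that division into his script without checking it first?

He should check it first. The brightening is real: in this background, constitutive promoters give up to three to four times as much reporter per cell after alpha-factor, so raw ratios can inflate induction and obscure repression. Side scatter, however, is only a crude gauge of morphology, and dividing by it might remove too little or too much. Where there is no boost, he should not be dividing at all.

The check costs one more strain, carrying the same reporter under a constitutive promoter. He should run it with the test strains and blank in triplicate, untreated and at his top dose, subtracting the blank for each treatment. If its signal is unchanged, raw ratios will serve. If it increases, he should calculate fluorescence/SSC-A cell by cell and ask whether the control's fold change is now close to one. Should that fail, the next candidate is each test promoter's raw fold change divided by the control's.

Since the boost varies with conditions, I would approve the plan once the constitutive strain has wells at every dose and time.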